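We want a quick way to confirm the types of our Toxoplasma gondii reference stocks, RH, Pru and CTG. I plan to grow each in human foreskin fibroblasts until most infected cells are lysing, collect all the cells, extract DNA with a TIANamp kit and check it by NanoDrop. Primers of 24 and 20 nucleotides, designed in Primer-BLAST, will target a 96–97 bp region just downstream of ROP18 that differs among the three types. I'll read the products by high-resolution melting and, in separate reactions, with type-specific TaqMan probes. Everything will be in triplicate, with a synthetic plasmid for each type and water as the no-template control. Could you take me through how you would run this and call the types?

Collecting everything retains both intracellular and released parasites, provided you pellet the medium along with the scraped cells. Fibroblast DNA comes too, so NanoDrop reports purity and total DNA rather than parasite quantity. Could the host DNA amplify? Both primers would need to bind close together on a human sequence, and the product would then have to mimic the melt or bind a probe. That is unlikely, particularly with abundant parasite template. One uninfected fibroblast extract would confirm it.

Salt carryover and unequal input can shift melting temperatures by roughly a few tenths of a degree, which matters for close variants. Diluting plasmids and extracts in the same buffer largely removes this, and the probes provide a separate check.

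I would run it as planned, starting with about 1–10 ng of DNA and diluting the plasmids to give similar Cq values, ideally 20–30. Use about 40 cycles with annealing near 60 °C, adjusted for your primers. For melting, use a saturating dye and steps of about 0.1 °C, then compare normalised difference curves. Call a type when its melt matches one plasmid, the corresponding probe alone is positive, and water is negative. Expect RH to be type I, Pru type II and CTG type III, and sequence anything discordant or mixed.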